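Measure the standard compartments of fruit fly brains, and you might judge the sexes nearly identical. In fact, some regions are much larger in males, but they cut across those boundaries and get measured together with unchanged tissue.

Similarly, a protein complex can look untouched by the enzyme Akt when sampled in bulk. Akt binds only a tiny fraction of the copies, and the rest swamp their change. Each measurement is too coarse for its target.

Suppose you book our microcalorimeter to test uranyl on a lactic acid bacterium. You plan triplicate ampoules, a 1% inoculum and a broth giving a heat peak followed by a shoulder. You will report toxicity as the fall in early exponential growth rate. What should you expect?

That rate condenses a culture with distinct stages into one figure, and such figures mute localised effects. Your shoulder marks a later phase which, like the Akt-bound fraction, may respond most. Early growth omits it, and also merges two properties whose changes can cancel. Depending on strain and dose, you may see little change, which could badly understate toxicity.

Uranyl can spare the initial rate while raising a second phase's half-saturation constant about tenfold and its maximal rate about threefold. We therefore ask you to record past the shoulder and plot heat flow against cumulative heat. Split the curve into consecutive phases, and fit each for maximal rate and half-saturation constant, whose rise means lower apparent nutrient affinity. Compare both values with the same phase in your control.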